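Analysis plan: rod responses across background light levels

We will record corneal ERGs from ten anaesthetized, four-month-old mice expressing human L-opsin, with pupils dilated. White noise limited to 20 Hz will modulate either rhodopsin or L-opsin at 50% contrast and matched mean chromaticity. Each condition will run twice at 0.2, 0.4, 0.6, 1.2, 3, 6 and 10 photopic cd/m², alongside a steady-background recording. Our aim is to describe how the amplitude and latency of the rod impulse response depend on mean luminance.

Polarity will be classified before any peak is measured. At about 2.5 to 10 cd/m², the rhodopsin response can resemble an inverted cone response, positive near 15 ms, negative near 40 ms and almost as large as the L-opsin response. A trough-then-peak search would report its inverted P1 as a rod N1.

1. Recordings, including the steady-background noise control, will be cross-correlated with pigment excitation. Individual LED waveforms can give the wrong sign.
2. Each rhodopsin trace will be compared with the noise, the dimmest rod trace and the negated L-opsin trace at its own luminance. We will use signed r, since r² conceals inversion.
3. Only normally shaped rod responses will enter the amplitude and latency curves. Inverted traces will have their own figure and will be neither flipped nor scored as zero.
4. N1 and N2 will be measured from the 0 to 6 ms baseline, P1 from N1, and latencies from zero lag.

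Because findings differ between laboratories, the analyst must locate any transition in our recordings and correlate the repeats, particularly at 3 cd/m².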